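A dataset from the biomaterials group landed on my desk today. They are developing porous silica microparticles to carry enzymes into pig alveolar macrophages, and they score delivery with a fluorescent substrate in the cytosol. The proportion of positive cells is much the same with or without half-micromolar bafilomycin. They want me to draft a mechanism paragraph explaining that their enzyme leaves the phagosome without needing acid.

What would have to be true for that paragraph? The drug would have to remove the acidity, and nothing in these files shows that it did. A little remaining pump activity could lower pH enough to release cargo. That can happen in dendritic cells at this dose, though the evidence is sparse and inconsistent between labs. For pig macrophages I will have to find out.

My first request is therefore a time course with pHrodo coupled to matching, ovalbumin-coated silica particles. I want untreated cells, to learn their normal behaviour, as well as vehicle and drug, covering the whole delivery period. We will mark external particles with antibody on ice, exclude them, and read the living cells at once while cold.

A big drop relative to vehicle will not satisfy me. I need to see whether treated cells brighten from where they began, so I will compute (treated signal − initial signal)/(vehicle signal − initial signal). This is only a fraction of the probe response. Claiming neutrality takes an ionophore calibration in buffers of known pH.

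My second request is to neutralise by another mechanism. We will titrate ammonium chloride to the smallest dose that prevents brightening, maintain it throughout, and verify that the enzyme readout tolerates it. Delivery then gets measured with base, bafilomycin and vehicle on the same day.

Could we even see a partial loss? Percent positive can be quite insensitive to the amount delivered. I will ask for graded enzyme loads, topped up to constant protein, and compare single-particle cells.

Delivery under both agents with confirmed neutralisation would justify their claim, down to that sensitivity. Inhibition by both would favour an acid requirement. Inhibition by base alone, with acidity lingering under bafilomycin, would leave mild acidity as a candidate, alongside swelling and trafficking effects of the base.

Meanwhile, my draft will say that delivery does not appear to need strong acidification and that a role for mildly acidic pH has not been excluded.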